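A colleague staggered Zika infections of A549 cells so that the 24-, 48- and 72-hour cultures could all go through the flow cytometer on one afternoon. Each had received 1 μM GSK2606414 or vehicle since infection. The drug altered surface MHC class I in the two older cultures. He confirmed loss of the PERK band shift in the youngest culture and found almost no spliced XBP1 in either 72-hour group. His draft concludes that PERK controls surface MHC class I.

The conclusion needs sensor measurements from the older cultures. In these infected cells, GSK2606414 tends to reduce IRE1α phosphorylation partially at 48 and 72 hours, although it looks selective at 24. The XBP1 result offers no reassurance, because splicing wanes even with vehicle while IRE1α stays phosphorylated. ATF4 likewise disappears while PERK stays phosphorylated.

He should prepare mock and infected lysates at all three durations, with and without drug, plus thapsigargin controls treated both ways. Each needs blotting for PERK, phospho-IRE1α, total IRE1α and a loading control. He should divide phosphorylated by total IRE1α to get R, then calculate percent inhibition as 100 × (1 − R with drug / R with vehicle). Log ratios from three or more independent experiments go into a paired test. Totals need their own inspection, since protein loss inflates R.

The late effect rests on limited evidence and could reflect crosstalk or off-target action. If his blots confirm it, titration is worth trying but probably won't restore selectivity. He should then report both sensors as affected and repeat the staining with an unrelated PERK inhibitor.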